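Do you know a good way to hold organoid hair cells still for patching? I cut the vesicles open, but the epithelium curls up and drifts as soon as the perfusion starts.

I'd pin the epithelium under fine fibres, as people do with utricle and cochlear explants. Glue one end of each of two fine glass fibres or minutien pins to a coverslip with Sylgard and let it cure, so they act as spring clips. Lift the free ends, slide the tissue underneath with the luminal side up, and lower them either side of the hair cell patch. Single strands teased from unwaxed dental floss and glued taut also work well.

Deal with the curling during dissection, since it comes from the vesicle's own curvature. Trim away most of the thin nonsensory wall and make three or four radial cuts so that the remainder lies flat. Leave a little underlying mesenchyme and a margin to clamp, which keeps pressure off the hair cells. If a fold persists, you can use it, as an outward-facing apical surface gives a good profile view of the bundles.

A slice harp is the quickest alternative if you have one, although standard strings are usually too far apart, so restring it at about 0.3 to 0.5 mm. For pieces too small to clamp, use a Cell-Tak coated coverslip. Settle them onto it in protein-free saline for 10 to 15 minutes, because serum or BSA spoils adhesion.

Then tame the flow. Start with a still bath and bring it up to about 0.5 ml per minute by gravity, with the inlet pointing away from the tissue. Make sure the outlet sips continuously, since a rising and falling bath will lift almost anything. With HEPES-buffered solution, you can stop the flow while sealing and apply drugs locally.

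If it still won't hold, embed intact organoids in 3 to 4% low-melting agarose, cut 200 to 250 µm vibratome slices and put the harp on the agarose. That also gives good basolateral access. Enzymatic dissociation is a last resort for voltage-gated currents, but it often damages bundles, so keep the epithelium intact for mechanotransduction.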